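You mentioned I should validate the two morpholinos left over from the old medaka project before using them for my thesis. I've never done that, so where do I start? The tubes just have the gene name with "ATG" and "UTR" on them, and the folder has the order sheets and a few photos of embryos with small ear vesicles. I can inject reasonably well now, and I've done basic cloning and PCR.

Start by aligning the order sheet sequences to the current medaka transcript and genome. Both were probably designed to block translation, so check that they are antisense, unique and non-overlapping. Note exon boundaries too, since targets spanning a junction can cause intron retention, and those within an internal exon can cause skipping.

1. Sequence the target sites in your strain, since mismatches weaken binding.
2. Heat the stocks at 65°C for 10 minutes, then check concentration at 265 nm in 0.1 M HCl.
3. Inject each at roughly 0.1, 0.3 and 0.6 mM at the one-cell stage, alongside a control morpholino. Measure ear vesicles blind at matched stages, since delay alone makes them smaller.
4. Confirm knockdown by antibody or a target-site GFP reporter. RT-PCR won't show blocked translation, but run it across the neighbouring junctions to check for longer or shorter products.
5. Rescue with mRNA lacking both binding sites.

Matching phenotypes plus rescue make a good case, but add a mutant or F0 CRISPR comparison before building your thesis on them.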